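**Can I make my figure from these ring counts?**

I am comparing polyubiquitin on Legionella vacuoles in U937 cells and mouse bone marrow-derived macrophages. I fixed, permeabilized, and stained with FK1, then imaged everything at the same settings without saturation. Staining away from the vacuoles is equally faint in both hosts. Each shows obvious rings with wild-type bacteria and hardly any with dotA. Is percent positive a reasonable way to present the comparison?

**Best answer:** Yes, use the intact-cell counts. Identify vacuoles without looking at the ubiquitin channel, set a threshold from each host's dotA sample, and evaluate at least 100 per replicate. Plot the replicate percentages with the negative controls beside them. Wild-type values in these hosts commonly fall somewhere around 55–80%.

Such comparisons go wrong when one cell type has so much cytosolic FK1 staining that decorated vacuoles no longer stand out. Its score can then be falsely low. If that background concealed your positive control, you would gently break both cell types, remove the nuclei, and spin the vacuoles onto coverslips before staining.

You describe faint surroundings in both hosts, along with a clear distinction between wild-type and dotA infections. That establishes that you can see the signal. Isolation would be an optional cross-check, and it can give much the same rate as intact U937 cells.

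Different labs have had different experiences with U937 background, so look at the cytosol and both controls whenever you stain a new batch. For this batch, go ahead with the figure.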